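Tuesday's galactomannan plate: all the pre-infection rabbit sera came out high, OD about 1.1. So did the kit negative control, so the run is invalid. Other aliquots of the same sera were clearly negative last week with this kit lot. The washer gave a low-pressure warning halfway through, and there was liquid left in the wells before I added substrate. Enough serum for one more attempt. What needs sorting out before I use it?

Sort out the washer first. Poor washing leaves conjugate in the wells, which turns everything positive, including the negative control. Last week's results suggest the sera are fine.

Check the buffer level, bottle seals, tubing, filter and waste trap, and clear the dispense and aspiration pins. Prime with fresh wash buffer, then test on a spare plate. Every well should fill evenly and empty completely, with no warning.

Next, run only the kit controls, using the same reagents and strip positions you plan for the repeat. If possible, wash a second set by hand, following the insert's volumes and cycles. If only the hand-washed set passes, the washer is still at fault, and you can wash the real run by hand.

If both negatives are high, suspect contaminated reagents. Substrate that is already blue, or turns blue alone in a clean well, needs replacing. Otherwise, try fresh negative control and conjugate with new tips and reservoirs, then an unopened kit.

Thaw the sera only once the controls meet the insert's criteria. On the day, tap the plate out on clean absorbent paper and check that the wells are empty before adding substrate. Refrigerate any leftover treated supernatant, since it may give you another attempt within the insert's storage limit.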